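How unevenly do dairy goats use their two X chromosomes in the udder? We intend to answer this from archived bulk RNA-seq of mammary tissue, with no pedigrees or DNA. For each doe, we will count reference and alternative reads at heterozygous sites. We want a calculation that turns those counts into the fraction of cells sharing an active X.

Let a fraction p of cells use one X. Assume that both alleles yield reads equally when active, and that nothing else disturbs their balance. A fully inactivated gene then has an expected reference fraction r of p or 1 − p, depending on phase.

Folding to x = max(r, 1 − r) removes the phase. If scatter is taken to be normal, x has density Normal(x; μ, σ) + Normal(x; 1 − μ, σ), where μ = max(p, 1 − p). Fit this by maximum likelihood to ten or more bias-filtered SNPs outside pseudoautosomal and escape regions.

Stopping there leaves the first assumption unchecked, because the fit responds to imbalance from any source. Autosomes supply the check: they are not inactivated, so the same assumption predicts μ near 0.5. A few public goat samples break that prediction, for unknown reasons, and their X estimates cannot be equated with cell fractions.

Therefore call, filter and fit the two autosomes nearest the X in size identically for every doe. Taking 0.60 as a workable limit, convert μ to a cell fraction only when both fall below it.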